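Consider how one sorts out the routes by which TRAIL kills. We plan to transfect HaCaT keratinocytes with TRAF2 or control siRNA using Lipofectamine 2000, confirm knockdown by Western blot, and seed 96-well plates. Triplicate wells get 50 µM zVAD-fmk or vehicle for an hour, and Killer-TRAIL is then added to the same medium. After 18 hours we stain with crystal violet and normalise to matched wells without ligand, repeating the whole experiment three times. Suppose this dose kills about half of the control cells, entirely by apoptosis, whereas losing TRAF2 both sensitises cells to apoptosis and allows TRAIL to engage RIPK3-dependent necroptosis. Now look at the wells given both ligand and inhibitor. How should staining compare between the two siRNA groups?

Crystal violet reports the cells still attached, so the comparison depends on which death route remains open once caspases are blocked. In control cells, zVAD-fmk removes the only route operating. In TRAF2-depleted cells it leaves necroptosis available, and should even favour it, because caspase-8 normally restrains RIPK1 and RIPK3. HaCaT cells can undergo necroptosis, and 18 hours should allow the dead cells to wash away.

One concern is that stronger caspase activation after knockdown could outrun the inhibitor, leaving apoptosis that looks caspase-independent. However, an hour's pretreatment at 50 µM, with the inhibitor left in, normally blocks TRAIL-induced apoptosis well. Leakage would have to be substantial to explain a clear gap, and would not reverse its direction. Any toxicity from knockdown plus zVAD-fmk alone is accounted for by your matched ligand-free wells, provided they retain a healthy signal.

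The TRAF2 siRNA wells should therefore stain less than the control siRNA wells. Controls should recover from about 50% to nearly 100% of their ligand-free value, while TRAF2-depleted cells should remain clearly below theirs. How far below depends on knockdown depth and the strength of necroptosis, so the inhibitor may rescue them partly or hardly at all. To assign that remaining death experimentally, add necrostatin-1s or deplete RIPK3 alongside zVAD-fmk, which should restore most of the staining.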